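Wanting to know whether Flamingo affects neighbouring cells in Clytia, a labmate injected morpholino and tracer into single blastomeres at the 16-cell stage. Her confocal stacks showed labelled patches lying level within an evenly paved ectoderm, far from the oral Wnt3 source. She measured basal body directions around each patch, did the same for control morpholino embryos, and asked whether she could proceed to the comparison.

She can. False aboral poles are a concern when a graft heals incompletely or tissue protrudes, because such structures can orient surrounding cells regardless of the knockdown. Her patches arose by injection and lie level with their neighbours, so that cause is absent.

She should compare circular means and spreads on the oral, lateral and aboral sides of the patches, with embryos as replicates. A consistent difference from controls in unlabelled cells can be read in the usual way, as an effect of the knockdown on its neighbours.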